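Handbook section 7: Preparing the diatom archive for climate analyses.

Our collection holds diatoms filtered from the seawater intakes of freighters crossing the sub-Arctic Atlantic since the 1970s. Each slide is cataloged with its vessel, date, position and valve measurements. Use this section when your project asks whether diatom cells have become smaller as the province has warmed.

Freighters chose these positions, and their routes can shift. Here, sampled waters may show no warming at all.

1. Extract sampled cell-months, weighted like your slides, and all provincial cell-months from one temperature product, so that only sampling differs.
2. Fit temperature = month effect + a × centered latitude + b × year to both, because adjusting for latitude alone leaves east-west shifts uncorrected.
3. Compare both slopes and their intervals, since bias can rival the entire signal.
4. If they disagree, restrict size trends to sampled locations, because blaming regional warming needs further evidence.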